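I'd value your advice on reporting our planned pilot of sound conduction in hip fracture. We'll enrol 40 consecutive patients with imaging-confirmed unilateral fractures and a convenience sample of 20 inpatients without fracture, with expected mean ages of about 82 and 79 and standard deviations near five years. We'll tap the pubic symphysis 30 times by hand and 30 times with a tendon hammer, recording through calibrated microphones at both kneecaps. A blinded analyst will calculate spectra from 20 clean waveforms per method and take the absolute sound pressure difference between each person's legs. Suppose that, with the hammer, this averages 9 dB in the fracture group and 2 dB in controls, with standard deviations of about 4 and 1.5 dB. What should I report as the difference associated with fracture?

The observed contrast is 9 minus 2, or 7 dB. Its standard error, allowing for unequal variances, is the square root of (16/40 + 2.25/20), about 0.72 dB. For scale, 9 dB is a pressure ratio between legs of about 2.8, against about 1.3 for 2 dB.

The convenience controls are younger, so age or associated frailty could contribute. However, the gap is only three years, with extensively overlapping distributions. Explaining the whole contrast would require asymmetry to rise by about 2.3 dB per year, which would spread the controls over a standard deviation of more than 11 dB, against the 1.5 dB seen. Even if age explained all the variation among controls, the slope would be about 0.3 dB per year and account for roughly 0.9 dB. The likely contribution is smaller, because comparing a person's own legs cancels much of the influence of bone density and build.

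Taking absolute values also turns placement error and natural asymmetry into positive readings. That explains why controls do not average zero, and why the full 9 dB should not be attributed to fracture. This background adds less to a large true asymmetry, so subtracting the control mean is, if anything, slightly conservative.

The recordings could also reach their limits, through clipping on the louder side or background noise on the quieter one. Either would generally compress a large difference, and selecting clean waveforms limits both. Variation in tap strength largely cancels because both knees receive the same tap.

The report should state that, with the tendon hammer, the mean absolute difference between legs was 7 dB greater in patients with fracture (Welch 95% confidence interval about 5.6 to 8.4 dB), alongside both group means and standard deviations. Age adjustment should barely move it. This is an association relative to inpatients without fracture, and diagnostic accuracy among patients with painful, injured hips would need its own study.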